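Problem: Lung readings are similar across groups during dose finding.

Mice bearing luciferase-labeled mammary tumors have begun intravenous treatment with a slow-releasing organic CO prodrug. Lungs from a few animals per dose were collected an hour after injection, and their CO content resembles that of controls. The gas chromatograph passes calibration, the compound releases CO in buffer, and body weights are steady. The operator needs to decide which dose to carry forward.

The instrument is measuring total lung CO, most of which was there before the injection. A small, transient addition can slow metastasis without showing above that background. Mice needed per group are about 16×(SD/difference)², so detecting 1 pmol/mg with an SD of 1.5 takes about 36. A flat result in a few animals does not establish failed delivery or justify escalation.

Action: Let tumor response decide. Compare each tolerated dose with its matched CO-depleted product for two to four weeks, beginning with about six mice per arm. Test schedules side by side at equal weekly totals. Image every week and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustering on mouse.

Set the rule before looking: advance the lowest tolerated dose that slows growth enough to matter and whose 95% interval for d is below zero. Confirm by histology, with a downstream marker as support only.

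Other donors, models or sampling times may give a visible CO rise. Check that it tracks response before selecting on it.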